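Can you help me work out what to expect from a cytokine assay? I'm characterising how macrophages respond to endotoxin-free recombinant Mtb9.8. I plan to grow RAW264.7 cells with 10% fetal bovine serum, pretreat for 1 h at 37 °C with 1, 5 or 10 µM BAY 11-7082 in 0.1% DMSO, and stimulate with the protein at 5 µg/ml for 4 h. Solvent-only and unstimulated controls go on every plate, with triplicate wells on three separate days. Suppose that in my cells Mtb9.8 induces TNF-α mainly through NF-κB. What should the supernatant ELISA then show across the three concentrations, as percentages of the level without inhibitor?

BAY 11-7082 prevents IκBα phosphorylation and degradation, keeping NF-κB out of the nucleus. It acts covalently, so an hour of pretreatment should cover your 4 h stimulation. Because the induced TNF-α has to be newly made, less transcription will mean less in the supernatant. Half-maximal inhibition in cells typically takes a few micromolar, even with serum present, so your doses should span the steep part of the curve.

The compound can kill cells, which would also lower TNF-α. To account for a large fall, though, it would have to kill much of the culture within five hours, which is unlikely at these doses in 10% serum. Some toxicity at 10 µM would only deepen the trend. The 0.1% DMSO is well tolerated and shared with your reference wells.

Expect a dose-dependent decline. Taking Mtb9.8 plus solvent as 100%, my rough estimates are 75–95% at 1 µM, 30–55% at 5 µM and 10–25% at 10 µM.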